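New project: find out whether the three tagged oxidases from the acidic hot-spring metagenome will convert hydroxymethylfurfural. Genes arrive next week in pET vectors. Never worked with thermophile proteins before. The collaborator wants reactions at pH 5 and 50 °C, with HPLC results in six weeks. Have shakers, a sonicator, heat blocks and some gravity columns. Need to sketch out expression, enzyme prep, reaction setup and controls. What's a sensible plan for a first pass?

I'd express all three in parallel, purify on gravity columns and run small, well-aerated reactions. Start the HPLC method now, as it may take longer than the enzymes.

1. This week, check each sequence for its likely cofactor and any signal peptide. Order HMF and its products DFF, HMFCA, FFCA and FDCA as standards. An Aminex HPX-87H column with 5 mM sulfuric acid at 60 °C and UV detection near 270 nm is a good starting point.
2. In weeks one and two, transform BL21(DE3), including an empty vector. Grow 250 mL cultures to OD600 0.6 and induce with 0.2 mM IPTG overnight at 20 °C. Check soluble and insoluble fractions on a gel.
3. In week three, sonicate in 50 mM phosphate, 300 mM NaCl, pH 7.5, and spin. Assuming His tags, bind to nickel resin, wash with 20 mM imidazole and elute with 250 mM. Heating lysate at 60 °C for 15 minutes removes much host protein, but I'd skip it here. These enzymes may be only moderately thermostable, and even one that survives heating can sometimes precipitate at acidic pH afterwards and look inactive.
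4. Desalt into 10 mM phosphate, 50 mM NaCl, pH 7.4, and acidify only when assembling reactions. Test a portion at working concentration in 50 mM acetate, pH 5, at 50 °C for 24 hours, confirming the final pH. Spin and compare supernatant and pellet on a gel to check that the enzyme remains soluble. Leftover host proteins often drop out here.
5. In week four, run triplicate 300 µL reactions in 2 mL tubes with 5 mM HMF, 1 to 5 µM enzyme and catalase to remove peroxide. Shake and open periodically for oxygen. Supply 10 µM FAD for flavoenzymes, or preload copper enzymes with copper sulfate. Sample at 0, 1, 4 and 24 hours, quench with acid, spin and filter.
6. Include no-enzyme, no-substrate and empty-vector controls, plus a known substrate if possible. Boiled enzyme is unreliable because thermophile proteins may survive.

Keep the last two weeks for repeats. For proteins that express insolubly, try Rosetta cells or an MBP fusion. Retest inactive ones at pH 7, since intracellular enzymes from acidophiles often prefer near-neutral conditions.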